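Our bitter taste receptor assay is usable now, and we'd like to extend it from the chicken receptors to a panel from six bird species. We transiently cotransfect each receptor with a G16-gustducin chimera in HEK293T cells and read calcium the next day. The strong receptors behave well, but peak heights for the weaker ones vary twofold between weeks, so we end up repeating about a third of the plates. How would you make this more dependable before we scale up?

I'd take the weekly transfection out of the equation by making large batches of transfected cells and freezing them as assay-ready aliquots. Weak receptors probably sit near the detection threshold, where small changes in expression or cell condition move the peak a lot, while strong ones have reserve to spare.

Optimise first on two weak receptors. Try receptor to chimera DNA ratios of 1:1, 2:1 and 4:1, and compare 24 with 48 hours. If you haven't already, add an N-terminal export tag such as the first 45 residues of rat somatostatin receptor 3. Then transfect in bulk, freeze at about 24 hours, and plate on poly-D-lysine the day before reading. Compare frozen with fresh once before committing.

Put vector-only cells, a weak reference receptor and an ATP control on every plate. If ATP responses drift too, look at cell density and dye loading. If only the receptors drift, it's expression. Report baseline-corrected responses relative to the reference, and set plate acceptance limits in advance.

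If freezing costs too much signal, make a stable G16-gustducin line and transfect only the receptor, within a fixed passage window. That's also the better investment if the panel will keep growing.

For the comparison itself, spread species across plates and days, and rely on EC50s and agonist profiles, since peak height also reflects how well each receptor reaches the surface.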